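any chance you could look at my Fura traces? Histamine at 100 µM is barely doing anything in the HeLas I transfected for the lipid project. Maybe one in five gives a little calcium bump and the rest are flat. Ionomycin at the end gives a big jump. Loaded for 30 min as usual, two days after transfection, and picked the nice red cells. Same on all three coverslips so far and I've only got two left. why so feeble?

My best bet, without seeing the traces, is that the red construct is suppressing the response, and the brightest cells have the most of it. Histamine needs PIP2 to make IP3, so a lipid phosphatase can remove the substrate, while a PLCδ1 PH domain reporter can mop up both PIP2 and IP3. Even recruitable phosphatases have some activity before recruitment. The big ionomycin jump says the Fura and optics are broadly fine.

Before using another coverslip, reopen your recordings, if you saved the images, and draw regions on the non-red cells in the same fields. Plot the histamine peak against red intensity. Most HeLas should respond to 100 µM, so lively neighbours beside flat red cells point to the construct. If it's meant to deplete PIP2 constitutively, that may be your result.

If the neighbours are flat too, suspect the histamine or its delivery, so make it fresh and add it straight to the bath. After that come depleted stores or poorly responsive cells, from transfection stress or high passage. Ionomycin in calcium-containing buffer doesn't exclude either, as it bypasses the receptor and brings in outside calcium.

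On coverslip four, load as usual, allow 15–20 minutes for de-esterification in buffer with 1–2 mM calcium, and choose a field with bright, dim and non-red cells. Record a minute of baseline, apply fresh histamine, wash for five minutes, then try 100 µM ATP before the ionomycin. A response to ATP alone points to histamine or its receptor. If only the red cells fail with both, repeat that on the last coverslip. If everything fails, use the last one for 1–2 µM thapsigargin in calcium-free buffer, where a clear rise shows that the stores are loaded.

Next time, use a third to half as much DNA, image at 24 hours and include a control with the red protein alone or an inactive construct. If even untransfected cells stay feeble, thaw an earlier passage.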